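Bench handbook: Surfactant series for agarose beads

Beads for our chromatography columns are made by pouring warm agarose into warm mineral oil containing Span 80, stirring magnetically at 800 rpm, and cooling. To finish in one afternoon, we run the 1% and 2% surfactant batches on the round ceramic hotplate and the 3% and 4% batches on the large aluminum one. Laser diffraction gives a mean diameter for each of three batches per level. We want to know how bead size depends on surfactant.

The usual approach is to draw one curve through all twelve means, but that assigns any difference between the hotplates to the surfactant. Stirring breaks up these droplets, and two models showing the same rpm can yield particles about a third apart in diameter. Such a shift could create a trend or flatten a real one.

1. Label every existing result with its stirrer. Comparisons within one plate remain usable, but comparisons between the low and high levels involve two changes and must be reported that way.
2. Fix the vessel, bar, liquid volumes, temperature and cooling schedule, because these can also affect size.
3. Run the whole series on one stirrer whenever possible. This step matters most, since it removes the instrument difference from the comparison.
4. If both plates are needed, run every surfactant level on both, with three independent batches per combination. Extra replicates in the old arrangement cannot help, because they inherit the same bias.
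5. For the two-plate design, fit log(mean diameter) = surfactant level + stirrer + interaction. Enter one value per batch, since repeated diffraction readings are not independent preparations.
6. Check that the surfactant trend appears within each plate. If its magnitude differs, report two curves, because an average would describe neither setup.
7. Do not replace these runs with a speed calculation. Even if diameter scales roughly as 1/rpm and the implied mismatch seems absurd, motor behavior, magnetic coupling and plate design may alter agitation.
8. Keep one recipe as a reference, and make three batches whenever hardware changes. Examine at least 200 beads under the microscope too, so that changes in shape are noticed.

Evidence for the size of stirrer bias is limited and comes from a different particle system. It provides no correction factor or ranking of models, so measure it in your own oil at your working speed.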